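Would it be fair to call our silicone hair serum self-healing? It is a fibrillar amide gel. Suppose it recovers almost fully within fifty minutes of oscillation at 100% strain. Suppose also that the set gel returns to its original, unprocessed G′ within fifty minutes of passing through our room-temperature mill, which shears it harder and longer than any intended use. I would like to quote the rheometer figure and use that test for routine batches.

On those assumptions, yes. A lone figure at 100% is misleading when a gel copes with mild flow but fails to rebuild after the rougher treatment it will actually receive. Some amide gels in silicone oil behave that way, healing almost completely at that amplitude while regaining roughly a tenth of their measured stiffness after a long run at 700%. That is why G″ rising above G′ is not normally reassurance enough.

Your mill settles the matter. It exceeds anything the serum will meet in both intensity and duration, and the modulus returns within the same rest period. You are also comparing with unprocessed gel, so there is no weakened baseline making the recovery look good. The rheometer figure does not exaggerate healing in use.

For each batch, record G′ at a strain in the linear range, apply 100% for a fixed time, and return to the small strain for fifty minutes. Work out 100 × recovered G′ / initial G′, keeping that first denominator if you add cycles. Go ahead with the single test, and quote its result with the strain, frequency and timings.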